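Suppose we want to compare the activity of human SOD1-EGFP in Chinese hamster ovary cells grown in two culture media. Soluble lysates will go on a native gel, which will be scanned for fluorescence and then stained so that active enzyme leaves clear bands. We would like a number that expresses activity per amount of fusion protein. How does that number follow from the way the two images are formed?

Consider a box drawn around a fusion band. Its background-corrected fluorescence, F, comes from the tag and tracks the amount of fusion. Its clearing, C, comes from every active SOD enzyme inside it. Within the stain's roughly linear range:

C = C(fusion) + C(host)

The obvious ratio is therefore:

C/F = C(fusion)/F + C(host)/F

We want only the first term. The second inflates the answer, especially when expression is low, and the fluorescence image cannot reveal it because host SOD1 carries no tag. It follows that we must measure where host clearing is absent.

That condition fails for human SOD1 with C-terminal EGFP in soluble mouse NSC-34 lysates on 7.5% Tris-glycine native gels. There, SOD1-tdTomato gives distinguishable, measurable bands. Its support is practical experience, which neither compares the tags' accuracy directly nor shows that activity and dimerization are unaffected. Hamster lysates may or may not give overlap, so we find out as follows.

1. For each medium, load equal amounts of transfected and identically treated untransfected lysate in adjacent lanes. The untransfected lane shows where host activity lies.
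2. Use a 4.5% stacking gel and a 7.5% resolving gel, both at pH 8.8. Apply 60 V for 30 minutes and 125 V for a further 2.5 hours, at 4°C.
3. Scan fluorescence with enough exposure to find faint fusion monomers. Stain the same gel and overlay the images.
4. If the untransfected lane has no host band, fix the loading or staining before interpreting anything.
5. If its clearing reaches any fusion position to be measured, there is overlap, whatever the cause. Try tdTomato or altered gel conditions, and repeat the check.
6. If it has a host band but remains at background at those positions, keep EGFP.

Once the check is passed, the host term drops out. Calculate C/F with the host band excluded, and use that ratio to compare the media.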